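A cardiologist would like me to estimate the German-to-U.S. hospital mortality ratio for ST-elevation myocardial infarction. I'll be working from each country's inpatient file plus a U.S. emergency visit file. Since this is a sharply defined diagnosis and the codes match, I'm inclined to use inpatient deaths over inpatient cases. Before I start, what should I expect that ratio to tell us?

I should expect it to overstate Germany's disadvantage. Even for ST-elevation infarction, U.S. inpatient data miss emergency department deaths before admission, which Germany counts.

I'll find unadmitted U.S. emergency deaths with this diagnosis listed first and add them to both the deaths and the cases. That may overcorrect if some were out-of-hospital arrests that Germany wouldn't count. The ratio will fall, much as it would if I excluded same-day stays in both countries. I'll show the cardiologist the ratios before and after correction, and won't read any remaining gap as a verdict on care.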